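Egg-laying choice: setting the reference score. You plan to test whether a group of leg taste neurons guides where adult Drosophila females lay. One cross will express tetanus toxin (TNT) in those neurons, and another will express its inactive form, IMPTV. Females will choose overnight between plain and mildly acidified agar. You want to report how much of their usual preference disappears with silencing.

Add females carrying UAS-TNT and the driver's empty landing site, and take usual preference from them. Run all three genotypes together in matched backgrounds. In larvae, IMPTV in one sensory pair accompanies weakened attraction to dilute synthetic pheromones, although TNT larvae score lower still. Harm from the inactive protein, the driver, the insertion and the background are all candidates, with no clear favourite. Your IMPTV females might likewise score low and shrink the apparent loss. Report non-expressing minus TNT as the total deficit, and IMPTV minus TNT as a conservative estimate of silencing.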